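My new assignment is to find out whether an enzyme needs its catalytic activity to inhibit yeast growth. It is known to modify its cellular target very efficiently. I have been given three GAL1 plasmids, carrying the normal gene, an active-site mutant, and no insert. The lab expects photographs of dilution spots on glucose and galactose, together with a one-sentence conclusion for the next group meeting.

A rushed conclusion could call catalysis irrelevant just because both proteins stop growth on galactose. Strong induction can make a trace of mutant activity sufficient. Meanwhile, the little wild-type enzyme made on glucose may already inhibit growth, and I could mistake my best evidence for poor pipetting.

I will keep fresh, independent transformants in selective glucose, equalize them to OD600 1.0, and spot 4 µL of fivefold dilutions on both sugars. After three to five days at 30°C, I will judge each row against its plate's vector, beginning with glucose.

A glucose defect confined to wild type supports a requirement for catalysis, even with both galactose rows empty. Normal glucose growth sends me to galactose, where two empty rows would mean I need intermediate expression. Two empty glucose rows would mean I need less expression altogether.

The precedent covers only a few related enzymes, and excess protein might itself be harmful. Before writing my sentence, I will verify mutant protein after a short induction and test its remaining activity in vitro.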